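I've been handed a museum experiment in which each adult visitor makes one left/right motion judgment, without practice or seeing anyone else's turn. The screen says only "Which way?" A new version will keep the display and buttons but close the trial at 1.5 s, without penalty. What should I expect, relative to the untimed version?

Adding a window can do more than remove slow answers. Practised observers may omit almost nothing and slip gradually to chance at the deadline, probably by easing their standard of evidence. That varies between labs, and I'd check for it in a repeated task. It depends, though, on knowing that time is running out.

Our visitors get one trial and no warning. Until 1.5 s, the two versions are indistinguishable to them, so the limit can't influence their choices. I'll predict the untimed accuracy curve, cut off at 1.5 s, with omissions equal to the share of visitors who would otherwise have answered later.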